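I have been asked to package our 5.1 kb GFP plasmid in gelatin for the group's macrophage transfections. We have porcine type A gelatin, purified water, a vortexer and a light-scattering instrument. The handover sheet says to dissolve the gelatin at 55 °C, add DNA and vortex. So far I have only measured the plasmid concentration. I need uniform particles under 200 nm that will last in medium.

That sheet needs a cooling step. If I add DNA at 55 °C, I should expect particles over twice as large and much less uniform, possibly because hot gelatin has lost its helices. Even room temperature would be better.

I will dissolve the gelatin hot, then bring it and the 100 µg/mL plasmid to 37 °C, both in water near pH 6. The DNA goes into an equal volume of gelatin, followed by one minute of vortexing at full speed.

Gelatin stocks of 2–10 mg/mL will cover mass ratios of 20:1 to 100:1. I want a measured ratio slightly off zero zeta potential, with a diameter of 150–200 nm and a polydispersity index near 0.2. I cannot interpolate, because neutral particles between two good ratios can clump.

Heat becomes useful once the particles exist. Four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C should stabilize them without a crosslinker. Support for this is limited to 30:1, so I will count cycled and uncycled particles by nanoparticle tracking before and after four hours in medium at 37 °C.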